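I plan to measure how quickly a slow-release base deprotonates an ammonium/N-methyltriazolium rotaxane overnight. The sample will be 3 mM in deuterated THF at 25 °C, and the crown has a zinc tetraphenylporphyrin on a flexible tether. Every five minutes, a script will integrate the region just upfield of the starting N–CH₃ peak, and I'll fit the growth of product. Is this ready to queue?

**Best answer**

You've fixed where to look before seeing where this particular product appears. Such settings usually come from earlier systems, and silently assume their composition, so they point to where the old answer was. Cell biologists run into this when a dose that stops respiration in human cancer cells only partly blocks it in mouse melanoma cells, possibly owing to a difference in the target protein.

Your window is the borrowed dose. It suits shuttles whose crowns carry nothing, but chemical shift depends on nearby aromatic groups, and you have a very large one free to move around. The script would miss the product, and you might decide that the base was never released.

For rotaxanes like yours, the product methyl appears about 0.6 ppm downfield of the starting peak. The protonated dication is probably the more folded state, so the triazolium begins under the porphyrin's shielding and loses it when the ring arrives.

Before queuing, fully deprotonate a separate portion in the same solvent. Verify switching by changes of roughly +1.5 ppm at the triazolium C–H, +0.7 at the CH₂ next to it, and −1.2 at the CH₂ groups on either side of the ammonium. Since the methyl's direction is more dependable than its exact displacement, centre the integration window on the product peak that you actually find.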